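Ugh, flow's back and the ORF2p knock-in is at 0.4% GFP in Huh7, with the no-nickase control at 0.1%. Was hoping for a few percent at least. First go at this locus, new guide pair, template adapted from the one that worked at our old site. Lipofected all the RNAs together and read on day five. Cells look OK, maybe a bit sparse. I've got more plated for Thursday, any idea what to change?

My first bet is the new guide pair or its match to the adapted template. Fourfold over control suggests some real insertion, though a few percent is ambitious for a first attempt. I'd work through these in order:

1. Check the template ends today. Both primer binding sites must pair with the strands released by the new nicks, in the right orientation for your nickase. A leftover or reversed site means remaking the RNA.
2. Test each guide separately with Cas9 nuclease and measure indels after three days, since one weak guide can sink the pair. If either is poor, screen two or three replacements, keeping the nick spacing close to what worked before.
3. Reduce toxicity, which could explain the sparse cells. Transfect at 70 to 80% confluence, compare full and half RNA doses, and change the medium after four to six hours. Check the long RNAs for degradation too.

On Thursday, include the old guides with their original template, a GFP mRNA well and the no-nickase control. Weak GFP mRNA expression the next day points to delivery, so try another lipid or electroporation. If delivery is good but the old site fails, suspect the RNA preps. If only the new site fails, redesign there.

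Meanwhile, run junction PCRs on any remaining cells. If the insertion is right, sorting that 0.4% may be enough.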